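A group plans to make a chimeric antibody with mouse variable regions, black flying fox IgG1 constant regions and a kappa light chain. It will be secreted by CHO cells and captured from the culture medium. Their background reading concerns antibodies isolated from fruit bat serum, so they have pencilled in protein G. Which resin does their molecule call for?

Use protein A. The choice follows from what a purification actually measures.

A resin captures each IgG molecule through contacts on its Fc. Serum holds a mixture of antibodies, so its recovery is a weighted sum: each subclass's share multiplied by the fraction of that subclass recovered. A preference for protein G, which serum from the flying fox family can show, therefore does not establish that any one subclass fails on protein A. Other subclasses might tip the sum, or IgG1 might favour G while still binding A adequately.

A recombinant culture reduces that sum to one term, which must be measured separately. For this IgG1, both resins give clean antibody, probably because most of the human IgG1 contact residues are retained. The protein A product binds antigen at least as well in ELISA, though matching quality need not mean matching yield.

For an unfamiliar Fc, measure the term by passing equal volumes over small columns of each resin, below capacity, and comparing heavy chain in load, flow-through and eluate. For this chimera, go straight to protein A and save the flow-through.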